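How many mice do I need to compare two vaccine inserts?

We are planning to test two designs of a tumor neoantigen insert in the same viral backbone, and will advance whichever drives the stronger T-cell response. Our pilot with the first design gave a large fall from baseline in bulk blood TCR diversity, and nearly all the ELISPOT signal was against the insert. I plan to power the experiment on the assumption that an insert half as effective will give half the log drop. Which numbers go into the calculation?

Your pilot does not yet supply the effect size. A backbone with no insert can produce about the same diversity loss as a vaccine, on the order of tenfold. Even a useless insert could therefore nearly match your pilot, leaving the comparison badly underpowered. ELISPOT cannot exclude this, because it samples one cytokine and chosen stimuli, while diversity responds to every expanding clone. The evidence is narrow, so measure this for your backbone.

Repeat the pilot alongside empty vector, keeping production, dose, route and schedule identical. Sequence everyone before and after injection and equalize depth. Compute D = exp(−Σ p ln p) over clonotype frequencies, followed by log10(D_after/D_before) for each animal. Base your expected difference on the excess over empty vector, and use the between-mouse standard deviation in the power calculation.

If that excess is tiny, change the endpoint before rejecting either insert. The summed frequency of clones above 1%, or V/J usage, may distinguish vaccine from control more clearly. Confirm specificity in peptide–MHC multimer-sorted cells before choosing a winner.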